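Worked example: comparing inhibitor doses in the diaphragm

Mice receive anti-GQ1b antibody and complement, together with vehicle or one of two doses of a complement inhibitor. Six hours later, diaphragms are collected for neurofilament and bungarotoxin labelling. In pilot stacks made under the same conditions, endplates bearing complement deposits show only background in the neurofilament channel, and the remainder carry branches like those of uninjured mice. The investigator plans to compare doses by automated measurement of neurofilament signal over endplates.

The planned measurement is suitable. Signal becomes misleading when injured neurofilament breaks into pieces that remain over the endplate and keep staining, as can happen a few hours after anti-GM1 injury. Here the pilot shows that attacked terminals have lost their stain and that stained terminals look healthy. Signal therefore tracks preservation.

Stain and image all groups with identical settings, and code the files. Select at least 100 endplates per mouse from the bungarotoxin channel, so that vacant endplates are as likely to be sampled as occupied ones. Use each endplate outline as a mask, measure mean neurofilament intensity within it, and subtract local background. If a count is also wanted, fix one threshold in advance and calculate 100 × positive endplates / total endplates.

Reduce the measurements to one value per mouse and compare doses with animals as replicates. Confirm that antibody deposition is similar across groups, so that differences can be attributed to the inhibitor. A later change of antibody, strain, dose or collection time would call for a fresh pilot.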